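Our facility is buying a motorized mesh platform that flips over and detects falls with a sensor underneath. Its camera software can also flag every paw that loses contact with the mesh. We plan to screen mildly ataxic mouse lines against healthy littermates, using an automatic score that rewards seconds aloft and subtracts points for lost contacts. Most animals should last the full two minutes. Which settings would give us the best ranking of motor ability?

Turn off the combined score, and export latency, hindlimb releases and immobility separately. On the ordinary inverted grid, 16-week-old woozy mice stay up about as long as healthy controls but pause more, while controls release their hindlimbs roughly twentyfold more often. Subtracting points for those releases puts healthy animals at the bottom. That is a reason to check your platform and lines before trusting any ranking.

Define a release as hindpaws leaving the mesh while forepaws hold. Give missed grasps and grip loss ending directly in a fall their own categories. Have a blinded observer score coded videos to confirm the software's calls. Log pause number and total duration, trying a 1 s minimum in pilot footage, since 3 s could lose many. Record how many mice reach 120 s, and divide counts and immobile time by hanging time if that varies.

Then run beam walking and calculate Spearman correlations within each genotype. If missteps decrease with releases and increase with immobility, use more releases as a likely mark of better function and more immobility as a mark of worse.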